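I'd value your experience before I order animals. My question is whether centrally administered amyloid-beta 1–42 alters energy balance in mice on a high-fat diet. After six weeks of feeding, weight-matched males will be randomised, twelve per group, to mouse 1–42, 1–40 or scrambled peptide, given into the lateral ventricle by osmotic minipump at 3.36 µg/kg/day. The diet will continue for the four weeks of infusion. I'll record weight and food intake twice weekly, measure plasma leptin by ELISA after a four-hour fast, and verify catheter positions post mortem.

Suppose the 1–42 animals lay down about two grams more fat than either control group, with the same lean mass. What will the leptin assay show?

Plasma leptin largely follows the amount of fat and the size of the adipocytes. After ten weeks on a high-fat diet, control males might carry roughly 10 to 14 g of fat, depending on strain and diet. Two extra grams would add about 15 to 20%, and leptin usually rises at least in proportion. Any central leptin resistance caused by the peptide would be compatible with that rise.

One possible complication is that feeding state or altered sympathetic activity could change secretion independently of fat mass. To erase the difference, this would have to cut output per gram of fat by about a sixth, specifically in the 1–42 group. A four-hour fast applied equally to all groups is too short to cause the deep suppression seen with starvation, and animals gaining fat with preserved lean mass are unlikely to be in energy deficit. There is no particular reason to expect such an offset.

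The assay could also compress the difference if samples from obese mice exceed its standard range, but suitable dilution readily prevents this. Interference from the peptide itself is implausible, since only about 0.1 µg a day enters the ventricle and it is unrelated to leptin.

The assay should therefore show higher leptin in the 1–42 group, by roughly 15 to 30%, with the 1–40 and scrambled groups similar to each other. As a rough illustration, that might be 35 to 39 ng/ml against 30 ng/ml. Individual values will overlap, so a rise of this size could miss significance with twelve per group. When leptin is plotted against fat mass, all three groups will probably lie near the same line. The increase would be the expected consequence of greater adiposity and would not, by itself, demonstrate leptin resistance.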